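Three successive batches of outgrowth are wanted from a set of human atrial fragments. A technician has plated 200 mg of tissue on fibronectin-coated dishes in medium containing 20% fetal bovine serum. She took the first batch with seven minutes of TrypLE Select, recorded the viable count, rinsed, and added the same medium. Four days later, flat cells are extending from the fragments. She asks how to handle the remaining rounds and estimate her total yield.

The usual approach is to harvest, rinse and refeed, treating each count as a measure of what the tissue can produce. Its flaw is that it assumes the dish remains adhesive. We can see when that matters by considering how a count arises.

Let m be the tissue mass, r the cells released per milligram during one interval, a the fraction that attach and stay, and g their net multiplication before collection. If nearly all attached cells are recovered, the yield is roughly

N = m × r × a × g.

For equal intervals, with mass and multiplication unchanged, it follows that

N₂/N₁ = (r₂/r₁) × (a₂/a₁).

Counts alone therefore cannot separate reduced release from reduced attachment. In serum-free culture, TrypLE can sharply lower a, probably by stripping fibronectin that nothing replaces. The evidence for this is limited, but it is the reason to reapply 10 µg/mL fibronectin after each collection under those conditions.

Here, however, the medium contains 20% serum, which supplies attachment proteins at every feed. We can expect a₂/a₁ to be near one, and the flat, advancing cells agree with that. She has no reason to add a recoating step and should continue as usual.

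1. Wait for near confluence, typically about a week after the last harvest.
2. Draw off the medium and rinse with saline lacking calcium and magnesium.
3. Lift the outgrowth with 1× TrypLE Select at 37°C, allowing up to about seven or eight minutes.
4. Dilute, collect and count the viable cells.
5. Rinse without disturbing the fragments, add the serum-containing medium and resume incubation.

Dividing each count by 200 mg gives the yield per milligram plated. Once the second count is available, N₁ + 2N₂ is a provisional total, assuming that the third round resembles the second. She should replace it with N₁ + N₂ + N₃ when the last batch is counted.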